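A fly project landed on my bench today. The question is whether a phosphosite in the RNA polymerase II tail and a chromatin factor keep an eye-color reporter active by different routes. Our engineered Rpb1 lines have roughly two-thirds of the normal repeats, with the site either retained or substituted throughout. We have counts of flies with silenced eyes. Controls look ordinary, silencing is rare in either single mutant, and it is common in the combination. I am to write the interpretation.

Counts like these arise because long repeat arrays are awkward to build, so people substitute a shorter one and accept it once its control looks normal. That leaves me with a triple mutant of site, factor and length. Missing repeats can turn epistasis into strong synergy while leaving both the control and the site mutant's own phenotype unchanged. I cannot claim different routes yet.

First, and most important, I will have a native-length array synthesized with the site substituted wherever it occurs, and put it at the endogenous locus. The interpretation waits for that double mutant.

Second, I will cross to obtain all eight combinations of length, site and factor. The short, unsubstituted array with the mutant factor will reveal whether truncation alone drives the interaction.

Third, I will analyze each length separately. If background is negligible and the singles have frequencies a and b, independence gives a + b − ab and epistasis gives about max(a, b). Rare silencing puts these close together, so I will report intervals across independent crosses.

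Fourth, I will assign the pathway from native length. Epistasis there favors a shared route, especially with binding evidence. Synergy only on the short tail means length buffers the combined defect. Synergy on both makes separate routes more plausible, though two partial-function alleles in one pathway can also synergize.

Fifth, I will look for hidden effects of shortening in a sensitized background, such as flies with weakened heterochromatin. Deleting the tail would be no substitute, because deletion and shortening need not behave alike, and this tail is essential anyway.

Sixth, I will score another phenotype, such as survival to adulthood. If the factor is tagged, I will pair its tagged wild-type version with every array, since a tag can mimic a double-mutant defect.

This reversal is known from one yeast protein pair, and its mechanism is unresolved. The crosses will tell me whether it happens here.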